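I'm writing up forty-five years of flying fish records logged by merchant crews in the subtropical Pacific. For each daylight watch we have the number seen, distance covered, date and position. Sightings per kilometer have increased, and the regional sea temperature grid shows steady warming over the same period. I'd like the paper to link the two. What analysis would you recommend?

Most people would adjust for latitude and month and quote regional warming, but that overlooks east–west route changes. These can add or subtract as much as the whole warming signal, or more.

Run one regression twice on your grid, predicting temperature from categorical month, centered latitude and year. Use all regional cells and months first, then only those with watches, weighted like your sightings. Compare both year slopes, including uncertainty. Agreement supports quoting the regional rate. Otherwise, confine the increase to the waters observed, and seek further evidence before crediting regional warming.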